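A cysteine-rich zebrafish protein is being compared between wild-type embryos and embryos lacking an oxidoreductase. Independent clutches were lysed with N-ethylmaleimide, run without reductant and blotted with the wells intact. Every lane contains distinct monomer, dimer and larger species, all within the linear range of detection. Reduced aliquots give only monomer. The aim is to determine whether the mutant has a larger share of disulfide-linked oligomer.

Each subunit contributes signal to monomer M, dimer D or oligomer O, so the oligomeric share is f = O/(M + D + O). Recruiting free subunits raises f, whereas adding bonds within oligomers does not. If every sample had f near one, differences could therefore be hidden, and graded partial reduction would be needed to expose them. Here every lane contains measurable monomer and dimer, leaving f room to move either way. Calculate it directly from the existing non-reduced lanes and compare genotypes across clutches, using the reduced aliquots to estimate total expression.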